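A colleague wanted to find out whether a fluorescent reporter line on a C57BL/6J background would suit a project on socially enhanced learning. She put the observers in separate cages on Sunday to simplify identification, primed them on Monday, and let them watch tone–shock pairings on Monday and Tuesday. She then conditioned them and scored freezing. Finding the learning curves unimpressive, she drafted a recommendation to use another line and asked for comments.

This run is a poor basis for rejecting the line. The observers lived alone from the day before observation, which weakens subsequent fear acquisition in C57BL/6J mice. Housing could therefore explain the modest curves.

She should repeat the work with fresh, individually marked animals, kept in compatible groups of about four for two to four weeks and caged apart from demonstrators. Each group should stay intact at the cage change 24 hours before starting and overnight between observations. Mice should be separated only for procedures, including a hold of about 15 minutes before testing.

She should then give five tones and five pairings, and compare percent freezing on trials 7–10 (100 × seconds immobile ÷ 28 preshock seconds) with that of identically housed and primed controls whose demonstrators heard only tones. Wild-type littermates would provide a benchmark.

Evidence for the housing effect is slim, and it does not hold in every strain. Crossing housing with observation would show whether isolation reduces the boost in this line.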